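A treatment can leave neurons with no detectable transcript or protein for a marker while they still contain Cre driven by that marker's gene. Because they contain Cre, a Cre-dependent virus can reach them without a reporter allele. This matters whenever you target a cell type with a Cre driver and your treatment lowers the count of marker-positive cells without killing them. If you assume that the virus misses the affected cells, you can reject a workable experiment or misread which cells you targeted. If you discard labeled, marker-negative cells as leak, you throw away the cells you set out to study.

This happens in the medial prefrontal cortex of neonatal mice after prenatal valproate or poly(I:C). Fewer neurons stain for parvalbumin or cholecystokinin, and with either gene driving Cre, more cells contain Cre but lack the marker. The treatments also switch some neurons from GABA to glutamate, and with both drivers combined, a Cre-dependent virus labels switched neurons. Matching counts suggest that these are the same cells that lack the marker.

Why Cre is present is unknown. One possibility is that the protein outlasts transcription. Alternatively, treatment could delay the marker's onset, leaving a weakly active gene that makes enough Cre but no detectable marker.

Judge which cells you can reach by staining for Cre itself. At your planned injection age, stain about three treated and three control animals for Cre protein alongside marker protein, and separately alongside marker transcript. Look for total Cre-positive counts that hold steady while the marker-negative share rises above that in controls.

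Prompt delivery of a fast virus is workable, though not known to be better than AAV or later injection. Infusing 1 µL per site of the herpes simplex vector HSV-DIO-GFP (1 × 10^6 infectious particles/mL) at 100 nL/min around postnatal day 9 gives labeling by day 12. Count every labeled cell before classifying by phenotype, and measure leak in Cre-negative animals.

How long these cells contain Cre is uncertain, as is whether the same holds for other drivers, other regions or mature neurons that shut down an established marker. In those settings, run the Cre stain before assuming that the virus either reaches or spares marker-negative cells.

If Cre falls along with the marker, first try an earlier injection or a permanent lineage label. If Cre holds, confirm with a pilot injection, go ahead with the virus, and keep the marker-negative cells in your analysis, attributing only their excess over controls to the treatment.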